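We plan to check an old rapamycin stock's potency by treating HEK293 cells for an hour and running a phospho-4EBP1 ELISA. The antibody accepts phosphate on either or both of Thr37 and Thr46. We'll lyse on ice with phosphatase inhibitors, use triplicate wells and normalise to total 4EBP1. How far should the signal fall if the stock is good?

Best answer: Most people would worry about losing phosphate during lysis, but your cold buffer and inhibitors cover that. I'd look at counting two populations as one, since gains in either conceal losses in the other. In inflamed mouse lungs, successful depletion of conventional dendritic cells can leave the overall count level because inflammatory ones increase.

In your cells, doubly phosphorylated 4EBP1 might likewise fall while the single form replaces it. Depending on their starting shares, the signal may barely fall, and you could discard good drug.

A steady reading establishes neither dead stock nor resistant cells. Digest 100–200 µg per lysate, add equal heavy synthetic standards for both forms, and capture with the same antibody. Measure each form against its standard by MALDI, then compare with vehicle, correcting for total 4EBP1. A fall in the double form would point to active stock, but these sites can respond weakly even to good rapamycin, so check phospho-S6 kinase before discarding it.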